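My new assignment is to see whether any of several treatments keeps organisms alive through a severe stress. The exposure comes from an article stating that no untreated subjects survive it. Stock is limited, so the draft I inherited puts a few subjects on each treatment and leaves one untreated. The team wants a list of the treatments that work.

A statement that none survived gets written whenever all those tested died, even if only one was tested. A repeat could leave half alive without help, even at a slightly harsher setting. My lone control would then still die half the time, making useless treatments look protective.

So I need the article's untreated count, n, at comparable exposures. Survival could be as high as 1 − 0.05^(1/n), the one-sided 95% limit, which is still 39% after six deaths. I do not know whether this claim will transfer, and only untreated runs here can show that.

Meanwhile I will assume some controls will live. Separating 90% survival from 50% takes about 26 per group. If stock falls short, I will cut treatments first and randomize at least six subjects each to one treatment and to control, accepting that only huge effects will show.

I will compare those concurrent groups with Fisher's exact test and score both on injury measures fixed beforehand. A few survivors beside one dead control will put nothing on the team's list.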